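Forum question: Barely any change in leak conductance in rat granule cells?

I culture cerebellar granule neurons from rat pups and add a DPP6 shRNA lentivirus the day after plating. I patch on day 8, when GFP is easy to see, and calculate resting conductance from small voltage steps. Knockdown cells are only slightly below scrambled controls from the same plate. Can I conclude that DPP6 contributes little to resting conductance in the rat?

Best answer: Each recording captures a neuron at one stage of development. Mouse granule cultures are still changing at days 8–10 and settle at about two weeks, when DPP6 knockdown changes conductance much more. Matched controls cannot reveal an effect that has yet to develop, so withhold your conclusion. The mouse evidence is limited, and rats may differ. Pilot both groups around days 10, 14 and 18. Find when controls fire repetitively and their resting potential and input resistance stop trending, then fix that window and compare the groups there.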